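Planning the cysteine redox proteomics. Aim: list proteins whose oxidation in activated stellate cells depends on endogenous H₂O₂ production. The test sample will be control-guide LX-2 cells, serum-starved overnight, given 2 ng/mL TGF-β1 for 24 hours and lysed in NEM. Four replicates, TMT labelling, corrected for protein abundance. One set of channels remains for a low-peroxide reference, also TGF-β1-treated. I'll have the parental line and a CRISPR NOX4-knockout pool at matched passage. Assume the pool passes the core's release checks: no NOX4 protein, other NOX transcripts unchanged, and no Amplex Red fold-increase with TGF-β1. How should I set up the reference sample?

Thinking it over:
The knockout pool is the natural candidate, but I should ask what this reference has to deliver. It needs less peroxide than my test cells at the moment of lysis. The release checks show that NOX4 is gone and TGF-β1 no longer raises the signal, yet that fold-change is measured against the pool's own baseline. If control cells go from one unit to three, a pool sitting at one and a pool sitting at three would both pass. Only the first gives me a contrast.

Could the baseline really have risen? Unchanged NOX transcripts argue against one kind of compensation, but say nothing about mitochondria, ER oxidases or antioxidant capacity after weeks of selection. Pooling averages out clonal quirks, so I think a large rise is unlikely. Still, with induction of perhaps only twofold, a moderate shift could consume much of my difference.

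Would parental cells with catalase be safer? Extracellular enzyme would flatten Amplex Red while leaving peroxide made beside intracellular targets largely untouched. Even PEG-catalase must compete with peroxiredoxins, which at tens of micromolar clear peroxide within milliseconds. NAC alters thiols directly, and DPI hits many flavoproteins. None looks cleaner, and parental cells also lack the matched editing history.

The knockout may blunt activation as well. Abundance correction handles the resulting expression changes, and oxidation arising downstream of peroxide-driven activation still counts as dependent for my list, although I can't call those proteins direct targets. The list will cover the NOX4-supplied share of production.

I'll use four replicates of the knockout pool, starved, treated for 24 hours and lysed in NEM alongside the control-guide cells. Before committing the TMT channels, I'll compare absolute, catalase-sensitive Amplex Red rates per cell in both treated lines on one plate, using the core's raw readings if they allow it. I expect the pool to come out clearly lower, but I'll label only once it does.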